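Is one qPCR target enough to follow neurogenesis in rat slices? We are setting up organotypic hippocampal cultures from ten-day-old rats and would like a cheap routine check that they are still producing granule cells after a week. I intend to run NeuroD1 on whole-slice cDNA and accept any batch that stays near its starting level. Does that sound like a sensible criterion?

It could pass batches that have almost stopped making neurons. In untreated slices from week-old mice, bulk NeuroD1 barely moves while granule cell production falls roughly tenfold. Doublecortin (DCX) and Hes5 do decline there, though less steeply than production. This pattern is not established for rats, so calibrate your marker before relying on it.

Collect replicate pools of four to six slices immediately after cutting and on day 7. Measure NeuroD1, DCX and Hes5, normalize to ribosomal protein S12, and express each relative to day 0. Give separate sister slices 10 μM BrdU for 48 hours, starting one set on day 0 and another on day 7. Culture each for 14 more days, then count BrdU/Prox1 double-positive cells per dentate area.

If the counts clearly change, adopt a transcript that moves with them and read it for direction. If none follows them, stay with counting. If the counts are level, a level NeuroD1 has proved nothing, so keep counting then too. Until this comparison is done, judge your batches by newborn cell counts.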